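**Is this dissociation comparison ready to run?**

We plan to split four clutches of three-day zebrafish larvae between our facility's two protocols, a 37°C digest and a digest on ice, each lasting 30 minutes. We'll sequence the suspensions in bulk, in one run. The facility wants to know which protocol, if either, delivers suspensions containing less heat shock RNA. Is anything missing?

**Best answer**

Both arms put living cells through rough treatment just before measurement, and cells can react within minutes. Even on ice, larval cells transcribe heat shock genes, along with a set peculiar to the cold. That misleads anyone who takes transcripts equal in both digests to be native. A claim like that would call for 4-thiouridine labeling during dissociation, with labeled intact larvae for comparison.

Your question, however, concerns only the finished suspensions. Whatever both protocols induce equally cannot change which contains more, and whatever one induces in excess is part of the difference you want.

Run it as written, compare the protocols within each clutch, and report the difference with its uncertainty.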